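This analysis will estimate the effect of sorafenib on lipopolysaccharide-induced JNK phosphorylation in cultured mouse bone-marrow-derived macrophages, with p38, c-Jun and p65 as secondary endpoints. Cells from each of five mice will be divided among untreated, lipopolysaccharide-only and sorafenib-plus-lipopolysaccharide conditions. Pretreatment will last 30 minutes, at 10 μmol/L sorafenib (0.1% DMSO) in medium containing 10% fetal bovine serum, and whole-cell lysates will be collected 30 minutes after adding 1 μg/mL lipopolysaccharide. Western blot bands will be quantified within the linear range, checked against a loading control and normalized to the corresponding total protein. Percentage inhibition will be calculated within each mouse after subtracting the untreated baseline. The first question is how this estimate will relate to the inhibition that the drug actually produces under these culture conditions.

Dividing each mouse's cells among all three conditions removes differences in responsiveness between animals, and subtracting the baseline isolates the induced signal. Quantification in the linear range, normalized to the corresponding total protein, means that a weaker band reflects proportionally less phosphorylation. Serum will bind much of the sorafenib, but that binding is part of the culture conditions for which the effect is being estimated.

As described, DMSO enters only with the drug, so any suppression by the solvent would be credited to sorafenib. To matter, it would have to remove an appreciable share of the response by itself. DMSO can dampen inflammatory signalling, but generally at concentrations of roughly 1% and above. Here the cells receive a tenth of that for one hour, against a saturating dose of lipopolysaccharide. Any solvent contribution should be smaller than ordinary blot-to-blot variation and could not account for substantial inhibition. Matching DMSO across wells is easy and customary, but would not be expected to move the estimate noticeably.

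The five within-mouse percentages will be reported with their mean and confidence interval, which will resolve large effects more clearly than small ones. The same reading will apply to p38, c-Jun and p65. Within that precision, the calculated percentage should be a fair estimate of the inhibition of JNK phosphorylation that 10 μmol/L sorafenib actually produces in this medium at 30 minutes of stimulation.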